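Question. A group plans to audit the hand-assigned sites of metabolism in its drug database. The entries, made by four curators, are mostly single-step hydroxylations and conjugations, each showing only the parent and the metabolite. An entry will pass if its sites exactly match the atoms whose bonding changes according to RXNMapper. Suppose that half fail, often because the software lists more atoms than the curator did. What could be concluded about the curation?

Model answer. The audit's reference is itself an inference, made from records that leave out some of the ingredients. A procedure that seeks an origin for everything may credit a newly arrived part to something already there. Its account then includes spurious changes, often beside the real one.

The new parts here are hydroxyl oxygens and conjugated groups, whose donors aren't shown. If a parent's oxygen is mapped into one of them, bonds appear to break at an innocent position. The curator seems to have overlooked a site, and "correcting" the entry would damage it. Little can therefore be concluded about the curation.

Indeed, RXNMapper can be expected to match expert labels exactly only about half the time on unbalanced pairs. Maximum common substructure (MCS) alignment manages about two thirds, with far fewer partial matches, and LocalMapper equals its exact-match rate. The misassignment of existing atoms is probably responsible for the gap, but its contribution is unmeasured and the figures rest on one database.

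The group should repeat the audit starting from MCS, and report exact, partial and neighbour-only matches separately. It should inspect partial matches for parent atoms mapped into added groups. Since MCS also departs from expert labels, remaining disagreements should go to a chemist before any entry is changed.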